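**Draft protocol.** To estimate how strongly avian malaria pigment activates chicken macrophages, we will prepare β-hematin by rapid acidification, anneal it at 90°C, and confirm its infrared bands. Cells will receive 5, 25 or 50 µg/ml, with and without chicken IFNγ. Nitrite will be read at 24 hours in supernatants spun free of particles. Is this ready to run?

**Comments.** Dark pigment could disturb an absorbance reading, but the spin removes it. The weaker point is that a manufactured particle represents a natural one on chemical identity alone. Cells meet the outside of a solid, and how much outside a microgram has depends on how the solid grew.

Here, fast acidification and hot annealing favour aggregated nanocrystals, which show the same identifying infrared bands as larger crystals. In a mouse macrophage line they roughly triple IFNγ-induced nitric oxide, while parasite-sized crystals double it. Greater surface area is the likely explanation. We can only suspect the same in chicken cells, but you could end up reporting a property of the synthesis as a property of bird malaria.

Nor could you call the result an upper limit, since natural pigment bears lipids and can outperform acid-precipitated material. Both crystal size and the match to real pigment need establishing first.

1. Stir 500 mg hemin gently in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. Still stirring, add propionic acid dropwise over 20 minutes to about pH 4. Hold unstirred at 70°C for 18 hours, then wash and dry.
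3. Require uniform 0.8–1.0 µm crystals by scanning electron microscopy, and image your avian pigment to see whether that size suits it.
4. Compare the accepted batch with that pigment in chicken macrophages at equal heme doses.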